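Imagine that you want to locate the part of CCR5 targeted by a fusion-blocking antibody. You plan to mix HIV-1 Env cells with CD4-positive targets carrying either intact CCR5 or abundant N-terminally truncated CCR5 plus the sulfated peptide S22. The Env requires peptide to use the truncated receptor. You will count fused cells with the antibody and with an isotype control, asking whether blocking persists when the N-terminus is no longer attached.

A hasty result could mistake poor rescue for antibody blocking, placing the target outside the N-terminus without good evidence.

**Why might even the control wells fuse poorly?**

Direct coculture at 37°C gives severalfold less rescue, for one Env at least, than a cool hold with peptide throughout. Adding S22 for only the hold's last 30 minutes is about as ineffective as skipping it. With little control fusion, blocking is hard to distinguish from background.

**How should you set up the wells?**

Add 200 μM S22 while combining the cells, maintain it for 2 h at 27°C, then incubate for 2 h at 37°C. Confirm the benefit for your Env against direct 37°C incubation at that dose, with no-peptide wells for each. Retain the hold if rescue clearly improves.

**When can you assign the target?**

Wait until isotype wells show strong peptide-dependent fusion. Persistent blocking then points toward the remaining receptor, although binding to free S22 must be excluded. Use the better schedule for all antibody wells, and test peptide binding separately before assigning the site.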